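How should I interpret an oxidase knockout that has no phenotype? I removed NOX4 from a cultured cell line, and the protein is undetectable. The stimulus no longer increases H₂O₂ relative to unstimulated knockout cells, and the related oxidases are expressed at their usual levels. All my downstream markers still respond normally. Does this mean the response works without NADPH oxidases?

**Best answer:** Not yet, because losing the rise does not show that output fell. Basal H₂O₂ may now be higher, supplied by NOX1, whose expression can stay level as the shared subunit p22phox increases. Above all, calculate H₂O₂ / (mg protein × hours) for each genotype, stimulated and unstimulated, and compare directly. Then blot p22phox and other partners. If output is high, use siRNA against the remaining oxidase in the knockout. A fall in both peroxide and marker induction points to redundancy. Published findings are inconsistent, so verify this in your line.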